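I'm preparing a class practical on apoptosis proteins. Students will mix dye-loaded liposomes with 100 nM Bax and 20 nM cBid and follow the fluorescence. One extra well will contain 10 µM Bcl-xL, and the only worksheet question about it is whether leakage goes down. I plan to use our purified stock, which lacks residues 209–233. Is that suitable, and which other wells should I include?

Yes, it is suitable. Losing the anchor matters when you need Bcl-xL to block liposome leakage at nanomolar doses, to show its native potency, or to inhibit IP3R1 at 1 µM. Your students will use 10 µM simply to reduce leakage, and anchorless protein does that at 5–10 µM.

Include liposomes alone for background, Bax plus cBid with matching storage buffer for uninhibited release, and detergent for total dye. Subtract background, then divide the Bcl-xL signal by the uninhibited signal. Go ahead with the stock you have.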